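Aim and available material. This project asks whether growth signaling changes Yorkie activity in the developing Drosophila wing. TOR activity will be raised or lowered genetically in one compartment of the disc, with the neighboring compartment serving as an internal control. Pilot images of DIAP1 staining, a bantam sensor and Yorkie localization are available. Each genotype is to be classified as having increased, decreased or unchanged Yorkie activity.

Because TOR is the manipulated variable, the pilot markers cannot determine classification. Hyperactivation can lower DIAP1 and bantam together without detectable Yorkie loss, whereas inhibition can increase nuclear, dephosphorylated Yorkie while decreasing target binding and transcription.

Primary outcomes will therefore be between-compartment ratios of fj-lacZ, ex-lacZ and a minimal diap1 enhancer reporter. Discordant readouts will prompt enhancer ChIP. Since evidence for Yorkie independence is thin, Yorkie knockdown will verify reporter sensitivity. Lower DIAP1 and bantam with stable reporters will be classified as no detectable change in Yorkie activity.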